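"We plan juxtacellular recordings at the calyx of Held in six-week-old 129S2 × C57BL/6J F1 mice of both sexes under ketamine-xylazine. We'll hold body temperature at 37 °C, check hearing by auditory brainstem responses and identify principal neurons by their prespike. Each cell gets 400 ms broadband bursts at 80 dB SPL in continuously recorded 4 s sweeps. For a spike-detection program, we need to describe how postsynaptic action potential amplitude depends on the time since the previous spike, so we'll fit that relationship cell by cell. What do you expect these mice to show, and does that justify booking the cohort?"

You should see smaller postsynaptic spikes at the shortest intervals, with most of the recovery occurring over a few milliseconds as sodium channels leave inactivation and potassium conductances subside. The prespike should be comparatively stable. Noise at 80 dB should drive many principal neurons to hundreds of spikes per second, supplying short intervals, while spontaneous firing in the remaining 3.6 seconds supplies long ones.

Poor hearing could deprive you of those short intervals, since both C57BL/6J and some 129 substrains are prone to hearing loss. At six weeks that is unlikely to be severe, and your brainstem responses will reveal it. Holding 37 °C prevents artificially slow recovery, and the prespike establishes cell identity. Anesthesia may alter firing rates, but this synapse remains strongly driven by sound under ketamine-xylazine.

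The most plausible way for a good fit to mislead your program is that short intervals cluster within bursts, where sustained firing may also reduce amplitude. A curve based only on the previous interval would then absorb some slower history dependence. However, your continuous sweeps retain that history, including similar intervals early and late in a burst and the recovery afterward. Any such effect would be visible in the same data and would call for another term in the fit, with no change to the recordings. Those sweeps also expose drift in pipette contact, and fitting cell by cell handles differences in absolute signal size. At very short intervals, a small spike can resemble an EPSP that failed to trigger one, but the prespike marks each input, and the two postsynaptic components are usually separable in a good juxtacellular recording.

I expect a measurable recovery curve whose depth varies among cells, and I see little risk that these mice will fail to provide the description you need. Book the cohort.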